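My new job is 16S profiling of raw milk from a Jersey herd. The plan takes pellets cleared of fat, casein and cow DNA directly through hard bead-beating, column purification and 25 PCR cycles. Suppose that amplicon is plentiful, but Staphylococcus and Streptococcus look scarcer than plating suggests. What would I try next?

I can only count what I can get at, and anything behind an intact boundary looks scarce. Antibodies applied to intact T cells, for instance, miss the receptor TIM-3 stored inside them.

Here, some bacterial walls probably survive beating. That can depress both genera and Shannon diversity while other cells supply ample amplicon, and I might wrongly distrust the plates.

I would add lysozyme plus 100 U mutanolysin for 30 minutes at 37 °C, then proteinase K for 30 minutes at 55 °C, before beating. Not every lab sees a benefit, so I would compare replicate portions with and without enzymes. More force isn't necessarily more accurate. I would choose between gentle and hard beating by which better reproduces a known whole-cell mixture of staphylococci, streptococci, Gram-negatives and Corynebacterium.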